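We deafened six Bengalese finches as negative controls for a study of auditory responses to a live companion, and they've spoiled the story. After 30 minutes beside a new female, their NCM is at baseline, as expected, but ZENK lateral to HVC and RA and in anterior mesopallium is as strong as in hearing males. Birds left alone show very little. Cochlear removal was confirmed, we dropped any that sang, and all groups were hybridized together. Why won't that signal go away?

That signal is most likely driven by movement. The areas beside HVC and RA and in anterior mesopallium express ZENK when birds hop or move their wings, even when deaf. A male can be very active around a female without singing, while birds left alone mostly sit. Your controls have worked, separating the hearing-dependent NCM response from the rest.

I'd check it in this order:

1. Score hops, wing movements and beak wipes from any video, blind to group. ZENK in those areas should rise with activity in both deaf and hearing males, while NCM should depend on hearing.
2. Check the anatomy on adjacent Nissl sections. Seeing the female is the next likeliest contributor, particularly for mesopallial label near the entopallium, though it explains the label beside HVC and RA poorly. ZENK in cerebellar lobule VI and anterior striatum supports movement.
3. If you need direct evidence, compare solitary males hopping in a slowly rotating wheel for 30 minutes with males sitting still, both in darkness to remove visual input. If movement fails to reproduce the pattern, test vision and social arousal with a female behind clear versus opaque partitions.

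For the next auditory experiment, isolate males overnight and play female calls in the dark under infrared video. Compare only awake, silent, still birds, using a cutoff set beforehand from resting controls, and report movers separately. Playback can set perhaps half or more hopping even in darkness, so pilot your own rate and add birds accordingly. If the companion must be live, include movement as a covariate, which works only if the groups overlap in activity. Meanwhile, keep the hearing versus deaf NCM comparison as your main result.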